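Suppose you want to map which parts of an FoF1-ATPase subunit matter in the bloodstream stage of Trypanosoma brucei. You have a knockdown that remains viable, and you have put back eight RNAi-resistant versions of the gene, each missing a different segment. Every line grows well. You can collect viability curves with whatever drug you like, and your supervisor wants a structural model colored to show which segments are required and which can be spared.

Your map depends on recognizing incomplete rescue. With oligomycin, even failed rescue may change the EC50 just twofold, so you could color important segments as dispensable. Use carboxyatractyloside to choke the enzyme's ATP supply at the ADP/ATP carrier, and the difference can exceed tenfold. Dose up to the millimolar range, compute EC50(uninduced)/EC50(induced) for each line, and compare it with full-length rescue. Support for this probe is still modest, so verify that empty-vector and full-length controls separate cleanly. Confirm defects on native gels before coloring anything, because shift size does not measure how much complex is lost.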